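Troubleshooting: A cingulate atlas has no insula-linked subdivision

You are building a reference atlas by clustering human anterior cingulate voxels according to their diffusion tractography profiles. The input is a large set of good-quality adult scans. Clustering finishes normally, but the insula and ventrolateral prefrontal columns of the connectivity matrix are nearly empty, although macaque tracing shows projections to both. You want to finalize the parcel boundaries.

The likely cause lies in the tracking. These fibers cross the cingulum, forceps minor and anterior thalamic radiation, whose orientations dominate and pull streamlines away. Probabilistic tracking shares this bias, and clustering cannot restore missing connections.

1. Inspect the unmodified results. Continue only if lateral routes are scarce and the intervening orientation distributions point mainly anterior–posteriorly.
2. On a template, find the coronal slice at the cingulate sulcus's anterior tip. Draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. Build a square above it, extend it equally forward and backward into a cube, and keep the white matter. Avoid poorly aligned areas, such as the gray–white boundary.
3. Align participants' voxels and orientations, and sample amplitudes F along a few hundred shared directions.
4. Compute the across-participant standard deviation, SD(v,d), for every voxel v and direction d.
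5. Make the essential correction, F′(v,d) = F(v,d) / SD(v,d), within that region in each native space. Weak orientations that are consistent between people gain weight.
6. Consider flooring near-zero deviations and restoring each voxel's original total amplitude to keep cutoffs meaningful. These safeguards are sensible but untested. For MRtrix, refit spherical harmonics afterward.
7. Rerun anatomically constrained tracking with the original settings. Take densities from probabilistic tracking, but inspect routes deterministically, since probabilistic streamlines often terminate early beside the extreme capsule.
8. Verify that probability has moved toward medial–lateral directions and that routes match tracer anatomy. Gains should center on the insula and ventrolateral prefrontal cortex, possibly with some dorsolateral increase. Equal gains everywhere suggest that you have merely flattened the distributions.
9. Check stability across floors and cohort halves, then cluster again.

The correction has limited support and no human ground truth. It is untested with multi-tissue deconvolution, which, like higher b-values, may alter both the problem and the benefit. Report the atlas with and without it, and never use it to pursue connections lacking independent anatomical support.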